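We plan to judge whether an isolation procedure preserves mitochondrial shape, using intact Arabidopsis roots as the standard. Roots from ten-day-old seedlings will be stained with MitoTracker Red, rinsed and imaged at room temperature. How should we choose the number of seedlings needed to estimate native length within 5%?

Model answer. The standard itself receives a reagent while alive. If a reagent shifts its target, replication only makes the shifted value more precise. Similarly, the unlabelled metal added to measure isotope export from bacteria can overload them and slow the loss being measured.

The reagent here is the dye, which, on limited evidence and for unproven reasons, makes Arabidopsis mitochondria look longer than protein markers do. An inflated standard could make a gentle isolation seem to shorten them.

No number of stained seedlings ensures 5% accuracy. Pilot unstained plants expressing a matrix-targeted fluorescent protein, take each seedling's median length, and use the variation between seedlings to choose a number giving a confidence interval of ±5%. Confirm the baseline with an outer membrane reporter, and measure the isolated mitochondria unstained too.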